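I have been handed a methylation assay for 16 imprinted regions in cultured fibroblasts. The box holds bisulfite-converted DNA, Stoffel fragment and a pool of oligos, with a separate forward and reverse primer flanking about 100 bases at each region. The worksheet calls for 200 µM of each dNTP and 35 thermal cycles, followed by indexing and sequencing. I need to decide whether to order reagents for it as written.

These reads will come from repeated copying between pairs of primers. Each cycle turns earlier products into new templates, so the reaction consumes nucleotides in bulk. A microgram of product contains about 3 nmol of them.

The combination of Stoffel fragment, converted DNA and 100-base targets does remind me of inversion probe capture. There, a single probe binds by both ends, the polymerase fills the gap, and Ampligase seals a circle. Correct circles compete with empty and chimeric ones, and more dNTP can leave fewer inserts. For that job I would begin at 5–50 nM with 16 hours near 50 °C. I would also check it in a sequenced pilot, since it has not held in every lab.

My oligos, though, are separate primers, and nothing gets ligated or circularized. This is ordinary multiplex PCR. At 50 nM, a 25 µL reaction would hold just 1.25 pmol of each nucleotide, far too little for a normal yield. The worksheet's concentration is right, and I will proceed as follows.

1. I will confirm that the primers match the converted template and avoid CpGs where possible, so that they do not favor one methylation state.
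2. I will use 200 µM of each dNTP with the enzyme's recommended buffer and magnesium.
3. I will try an annealing gradient on spare DNA, with a no-template control, and look for products of the expected sizes with little primer dimer.
4. I will run the samples alongside methylated, unmethylated and mixed standards, then clean up, index and sequence them.
5. I will check conversion at non-CpG cytosines and depth per amplicon, adjusting the primer amounts for weak regions.
6. I will calculate methylation at each CpG as C reads divided by C plus T reads, and use the standards to look for amplification bias.

The order can go in unchanged.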